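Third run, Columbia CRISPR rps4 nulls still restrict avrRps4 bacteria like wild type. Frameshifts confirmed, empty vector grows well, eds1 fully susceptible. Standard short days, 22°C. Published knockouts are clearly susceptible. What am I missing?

Most likely backup resistance is hiding the loss of RPS4, and temperature is the quickest thing to test. Col-0 rps4 can look like wild type at 22°C yet be susceptible at 24°C, partly because the temperature-sensitive receptor SNC1 compensates when cooler. This doesn't hold in every lab, so grow and infect your nulls and Col-0 at both temperatures, with both strains. Log temperature at leaf height, keep light and humidity constant, and check that Col-0 stays resistant, as it too fails by about 28°C.

The other main candidate is RPS4B. Col-0 has a second receptor pair, RRS1B/RPS4B, that also recognises AvrRps4. Both pairs and SNC1 need EDS1, which fits your controls.

Check the growth temperature, genotype and accession of those published lines, as they may be double mutants or in another background. If your nulls still resist at 24°C, knock out RPS4B in them, or request rps4-2 rps4b, and compare it with both singles, Col-0 and eds1. The double should let avrRps4 bacteria grow about as well as empty vector.

Meanwhile, run rps4-2 beside your lines. If it is reproducibly more susceptible, check your alleles for exon skipping or a downstream restart, and delete the whole gene if needed. PopP2 delivery also tests this, since only RRS1/RPS4 recognises it, but that requires an RRS1-R background rather than Col-0.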